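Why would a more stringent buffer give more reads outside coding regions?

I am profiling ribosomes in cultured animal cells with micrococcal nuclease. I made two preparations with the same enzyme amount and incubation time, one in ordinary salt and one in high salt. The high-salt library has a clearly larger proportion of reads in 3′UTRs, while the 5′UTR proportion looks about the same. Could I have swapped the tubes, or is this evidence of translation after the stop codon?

Best answer: You need neither explanation. Your expectation assumes that salt washes away whatever protects 3′UTRs. That protection is actually salt-tolerant, but more vulnerable to nuclease than protection in coding regions. Expect a greater share at 350 mM than at 100 mM, and a smaller one as you digest further. Salt may act by restraining the enzyme, though this is unproven.

To find out in your system, divide one lysate between those two concentrations and try a range of doses in each. Assess how far digestion went from sucrose gradients, read lengths and the proportion of 18S rRNA reads. Then compare (3′UTR reads)/(all mRNA reads) between equally digested samples, which may have received different units. If they agree, enzyme activity probably caused your difference. Do run this check, because findings are inconsistent between laboratories.

Surviving salt does not prove translation. Short fragments whose density tapers gradually through downstream stop codons argue against readthrough. They could come from ribosomes that have already terminated or from RNA stuck to ribosome surfaces.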